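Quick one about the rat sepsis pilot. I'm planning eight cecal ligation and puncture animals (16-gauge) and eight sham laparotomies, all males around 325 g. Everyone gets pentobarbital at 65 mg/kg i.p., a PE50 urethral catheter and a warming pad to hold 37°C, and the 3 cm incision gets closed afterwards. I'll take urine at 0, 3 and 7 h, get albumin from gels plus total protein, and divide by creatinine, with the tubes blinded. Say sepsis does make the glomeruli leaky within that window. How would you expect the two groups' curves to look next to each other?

The gel responds to albumin from any source, whether filtered, left unreabsorbed by tubules or added by bleeding. Total protein is less specific, because male rats excrete abundant low-molecular-weight proteins that can mask an albumin change.

Without any septic leak, anaesthesia and laparotomy could still raise albumin. However, shams share these insults, so they would erase the contrast only if their effect rivalled that of sepsis. A modest, transient rise is likelier. Catheter trauma is less predictable, particularly in males: roughly 1 μL of blood in 200 μL of urine adds about 0.1 mg/mL albumin, comparable to normal levels. This should produce erratic spikes in either group, often early, and checking the sediment for red cells will help identify them.

Sepsis could also impair tubular uptake or reduce creatinine excretion, neither of which the shams control for. Halving creatinine excretion would double the ratio at constant albumin output, so a small difference would be ambiguous. A severalfold rise, supported by albumin excretion in timed collections, would be more convincing, although it would not alone prove a glomerular origin.

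Given the assumed leak, the curves should start together and then separate. Sham albumin/creatinine should stay low, perhaps with a modest postoperative bump, while the septic curve should begin pulling away around 3 h and be clearly higher at 7 h, plausibly by a few fold. Total protein/creatinine should separate less. The effect of sepsis is the gap between the groups, rather than the rise from time zero.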